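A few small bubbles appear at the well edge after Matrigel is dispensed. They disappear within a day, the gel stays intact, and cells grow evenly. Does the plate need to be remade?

No, keep the plate. A few small edge bubbles are usually air introduced during pipetting or released as the cold Matrigel warms. Yours have cleared, the gel is intact and the cells are growing evenly, so there is no reason to expect an effect on your results. Remaking is only worthwhile when bubbles leave holes, lift the gel or obscure an area you need to image.

To get fewer next time, thaw the Matrigel on ice in the fridge overnight, use chilled tips and mix slowly without vortexing. Reverse pipetting helps most: draw up a little extra, dispense only to the first stop and leave the remainder in the tip. If the tube looks frothy, a brief spin at 4°C will bring the air to the top.

Should you spot a large bubble while the gel is still liquid, pop it or nudge it to the edge with a sterile needle. Once the gel has set, leave it alone, because you are more likely to tear the gel than improve it.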